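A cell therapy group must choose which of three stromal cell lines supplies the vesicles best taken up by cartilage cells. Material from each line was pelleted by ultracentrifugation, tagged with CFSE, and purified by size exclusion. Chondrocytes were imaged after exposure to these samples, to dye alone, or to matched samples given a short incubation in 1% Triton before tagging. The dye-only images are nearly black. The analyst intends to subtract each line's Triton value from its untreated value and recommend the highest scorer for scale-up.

**1. What could make this ranking misleading?**

The subtraction assumes that Triton eliminated the vesicles, yet briefly treated material can give nearly undiminished fluorescence. If vesicles survive, subtraction discards real signal and penalizes the line with the most resistant ones. Ranking on untreated values is also unsafe, because it could reward the line that sheds the most protein aggregates. Both kinds of particle bind CFSE and can elute together, however clean the dye-only images look.

**2. What must be checked before any line is chosen?**

Above all, compare each line's treated and untreated eluates using particle counts, fluorescence, and electron microscopy. Persisting bilayers indicate unfinished lysis. Fluorescent particles with no bilayer suggest aggregates, which warrant an additional separation such as a density gradient.

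Also estimate the detergent-to-lipid ratio, which is roughly 10^11 times the microliters of 1% Triton, divided by the number of particles. A ratio of two or three may be marginal, and the most productive line gets the lowest ratio in a fixed volume. Try more volume and more time. These are reasoned precautions, and the direct evidence for the problem is limited to one tumor source, so check every line separately.

**3. How does the group reach a defensible recommendation?**

Repeat the imaging with buffer, dye-only, and unconditioned medium carried through the whole procedure, remembering that none excludes cell-derived aggregates. Give equal eluate volumes from equal starting material, and use serial dilutions to verify that the assay registers a large decrease. Measure area above a threshold taken from the blanks, leaving out large autofluorescent debris.

For each line, compute 100 × (treated − dye-only) / (untreated − dye-only) and its confidence interval over independent preparations. A nonsignificant difference can still conceal a partial reduction. Low residuals support comparing the lines on detergent-sensitive signal. If any residual remains high and unexplained, the ranking describes only cell-associated CFSE-labeled material, and a choice based on vesicle uptake should wait.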